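Can a precise instrument faithfully measure the wrong thing? Chemists quantifying fecal metabolites by NMR add up the signal across a peak. Beneath it may lie a broad swell, probably from large molecules left in the extract, which makes concentrations come out high.

Microbiologists judge growth by how much light a culture blocks. When bacteria bleach a brown, wood-derived medium as they multiply, the fading cancels some of their turbidity, and growth comes out low. Both measurements lump the target with a variable background.

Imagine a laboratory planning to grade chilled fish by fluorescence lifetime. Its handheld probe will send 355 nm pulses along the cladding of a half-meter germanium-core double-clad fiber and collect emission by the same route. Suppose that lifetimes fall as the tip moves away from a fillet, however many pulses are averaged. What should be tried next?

This reading also pools light from the specimen and from its surroundings. As a target weakens, its background gains influence, which averaging cannot undo. The counterpart of the swell and the brown medium is the fiber's fluorescence. Its share grows with distance, shortening the lifetime, so fish could be graded by how the probe was held.

Nothing needs to be filtered out or spun down here. Although the spectra overlap, the fiber emits chiefly from its launch end, in an early flash, and the fillet's light arrives one round trip afterward. Extend the fiber to about 1.6 m, making that delay 16 ns, and gate from the dip between the pulses. Then check that saline is flat within the gate and that withdrawing the tip leaves the lifetime unchanged.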